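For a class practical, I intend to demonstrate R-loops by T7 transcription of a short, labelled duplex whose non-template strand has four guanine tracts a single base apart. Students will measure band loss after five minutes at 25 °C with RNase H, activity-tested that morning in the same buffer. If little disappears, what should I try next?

Most people would blame dead enzyme, but your same-day test covers that. What remains is that one reaction stands as proof of presence, so an unusually structured target can seem absent. A standard lignin stain similarly leaves some lignified anthers almost blank, probably because their lignin has a different composition.

Your displaced strand can form a compact G-quadruplex, and R-loops containing one may partly resist such light digestion. Students could conclude that few had formed when there were plenty. The evidence is mixed, so rehearse with several digestion times at 25 and 37 °C.

Then have the class measure both shifted bands against total DNA in the undigested lane. For identification, replace GTP with 1 mM ITP plus 4 mM GMP, which should erase both, and separately with 7-deaza-GTP plus GMP, which should erase the slower. Include untranscribed, quadruplex-folded DNA, which should run well below the pair.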